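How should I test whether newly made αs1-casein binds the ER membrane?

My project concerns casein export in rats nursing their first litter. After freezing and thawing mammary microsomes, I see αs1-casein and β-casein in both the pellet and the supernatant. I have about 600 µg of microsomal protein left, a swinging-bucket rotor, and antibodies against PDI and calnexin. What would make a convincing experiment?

What matters most is dissolving the casein aggregates while you open the vesicles. Make up 0.1% saponin in 25 mM HEPES-KOH pH 7.4 containing 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20.

Don't substitute the classic pH 11.2 carbonate strip. Some PDI and β-casein survive it, despite added saponin, DTT and 1 M KCl, and can accompany membranes up a gradient, mimicking binding.

Working at 4°C with protease inhibitors, dilute 100 µg five- to tenfold into the buffer, to 250 µl, and leave it for half an hour. Collect the membranes (110,000 g, one hour), rinse them in 10 mM HEPES and collect them again. Resuspend in 0.5 ml of HEPES-buffered saline with 2 mm EDTA, mix with 1.5 ml of 80% sucrose, and layer on 2 ml of 40% and 0.5 ml of 10%. Run for 15 hours at 35,000 g.

Blot everything, including the first supernatant and a detergent-free control. A convincing result has αs1-casein floating with calnexin, with β-casein and PDI extracted. The improvement hasn't been quantified, so treat any lingering PDI as incomplete extraction.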